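When does an empty readout mean that nothing has happened? RNA-cutting Cas13d enzymes are sometimes judged harmless to bystander RNA if ribosomal RNA stays intact. Yet an enzyme can pass that test while disturbing many genes, possibly because it prefers other substrates. Only one kind of damage gets counted.

Foamy virus reporters are selective too. Those that depend on the viral activator Tas light up only when an infected cell makes that protein, which most may not. In both cases, the instrument recognises a narrower class of events than the investigator means to measure.

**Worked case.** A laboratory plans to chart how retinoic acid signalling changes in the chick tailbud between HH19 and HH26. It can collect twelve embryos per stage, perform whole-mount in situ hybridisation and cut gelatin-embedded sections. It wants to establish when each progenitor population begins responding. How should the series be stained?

Choosing a target gene narrows the question in just this way. Its transcript, like ribosomal fragments or Tas-driven fluorescence, appears only where its own requirements are met. Populations lacking them would be recorded as responding late, or never.

This is what happens with the standard target, RARβ, which is weak in the late tailbud although signalling is active. Use an antisense Crabp2 probe, confirming that the template is not Crabp1. Its DR1/DR2 response elements may be read by different receptors from the DR5 element of RARβ, though this is unproven. Score mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately. Validate in the tailbud itself, because staining elsewhere proves only that a probe works. After 24 hours of culture, HH19-22 explants given RAR and RXR antagonists (5 µM) or disulfiram (1-10 µM) should stain less than vehicle controls developed with them.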